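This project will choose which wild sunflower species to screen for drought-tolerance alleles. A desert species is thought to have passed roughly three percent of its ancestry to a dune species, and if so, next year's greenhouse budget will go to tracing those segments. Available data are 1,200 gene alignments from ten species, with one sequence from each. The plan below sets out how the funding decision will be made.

Funding depends on the transfer being real, and one bpp triplet cannot settle that. With single sequences, strong support for a small contribution may come and go as species or other gene-flow events are added. How often is unknown, so we will check directly. We will run all ten species first, then triplets and sets of about five, fitting the full and intermediate sets with and without major events elsewhere. Tracing proceeds only if support holds across them all. Conflicting verdicts leave the transfer unresolved and redirect funds to phased sequences from more dune plants.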